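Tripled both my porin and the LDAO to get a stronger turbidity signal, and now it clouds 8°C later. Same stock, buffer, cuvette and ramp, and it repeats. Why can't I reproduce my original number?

Your original number is probably fine, and the extra LDAO is the likeliest reason it moved. Turbidity reports aggregation, which depends on the absolute concentrations as well as their ratio. Tripling both kept the ratio constant, but tripled the total detergent and more than tripled the amount in micelles, because the first 1 to 2 mM stays monomeric. More protein alone would usually make it cloud earlier, but extra detergent can outweigh that, even when micelles are already in large excess, perhaps by keeping partly unfolded porins apart.

Next, check whether the additions changed the buffer. Three times as much protein stock brings three times its glycerol, salt or residual urea, while LDAO added from water dilutes everything. Match the final compositions and check the pH, since LDAO becomes increasingly cationic below about pH 7. Also overlay the raw and normalized curves. If either lacks a plateau, or falls as clumps settle, the fitted midpoint may be misleading, so compare onsets too.

The quickest test is to run the two missing combinations: original protein with tripled LDAO, and tripled protein with original LDAO. Count the detergent arriving with the protein, and include your original mixture as a control. If extra LDAO alone delays clouding, you have your explanation. If the original mixture now clouds late too, check the stock for changes and measure the temperature inside the cuvette.

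For a stronger signal, keep the original recipe and read at a shorter wavelength, around 320 nm, where scattering is greater. You can also raise only the protein, provided it stays folded and clear at room temperature, but expect an earlier midpoint. Then fix both concentrations and the ramp for every comparison, and report the result as an apparent aggregation temperature under those conditions.

If you need to know whether the fold itself is more stable, heat aliquots of both mixtures for ten minutes at a series of temperatures and run SDS-PAGE without boiling. Most porins migrate differently once unfolded, so you can follow loss of the folded band independently of clouding.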